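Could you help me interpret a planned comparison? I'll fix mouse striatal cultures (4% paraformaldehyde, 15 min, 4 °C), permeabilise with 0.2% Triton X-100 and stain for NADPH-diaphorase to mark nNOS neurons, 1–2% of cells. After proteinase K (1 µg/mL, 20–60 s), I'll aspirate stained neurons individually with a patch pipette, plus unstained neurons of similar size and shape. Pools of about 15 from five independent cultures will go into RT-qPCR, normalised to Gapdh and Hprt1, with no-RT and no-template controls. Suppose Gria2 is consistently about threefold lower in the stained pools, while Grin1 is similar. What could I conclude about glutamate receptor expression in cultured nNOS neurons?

The first question is whether enough template survives. Fifteen neurons contain roughly 150–300 pg of RNA. At perhaps 50–200 copies of a receptor transcript per cell, 10% recovery after fixation and division among five reactions, each reaction receives roughly 15–60 copies. Sampling noise is then about 0.2–0.4 cycles, somewhat more for a depleted target, against 1.6 cycles for a threefold difference. Scarcity should add scatter without producing a consistent deficit across five cultures.

Formazan is a more specific concern because only the stained cells contain much of it. It could impair RNA release or reverse transcription, but a general loss would also affect Gapdh, Hprt1 and Grin1, and largely cancel on normalisation. An artefact would require a threefold selective loss of Gria2, which is unlikely with similarly short amplicons. Both groups also share the same fixation and staining bath.

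Co-aspirated glia could dilute neuronal transcripts by contributing reference RNA. However, they would have to supply roughly two-thirds of that RNA, and Grin1 would fall too.

The result would support the conclusion that cultured diaphorase-positive nNOS neurons express about threefold less Gria2 mRNA, relative to the reference genes, than similar-looking unstained neurons, with comparable Grin1 expression. This suggests a larger share of GluA2-lacking, calcium-permeable AMPA receptors, although establishing that requires a functional measurement such as rectification or cobalt uptake. Similar Grin1 does not establish identical NMDA receptors, since the GluN2 subunits were not measured.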